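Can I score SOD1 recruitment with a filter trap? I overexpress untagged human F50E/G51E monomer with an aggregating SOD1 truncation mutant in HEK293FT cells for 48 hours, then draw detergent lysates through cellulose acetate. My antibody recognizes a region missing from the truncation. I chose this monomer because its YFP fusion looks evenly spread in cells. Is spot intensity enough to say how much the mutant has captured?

Your evidence of solubility comes from a YFP fusion, but you are filtering untagged protein. Untagged F50E/G51E becomes roughly as detergent-insoluble as A4V by itself under these conditions, however diffuse its fusion looks, so it could produce spots without any capture.

Filter lysates expressing monomer alone beside wild-type and A4V standards, matching expression, harvest time and detergent, and normalize to input. This also tests whether your membrane retains what a centrifuge would pellet. Score spots as recruitment only if that baseline is near wild type. Otherwise seek separate evidence of association, because co-expression can change the background you would subtract.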